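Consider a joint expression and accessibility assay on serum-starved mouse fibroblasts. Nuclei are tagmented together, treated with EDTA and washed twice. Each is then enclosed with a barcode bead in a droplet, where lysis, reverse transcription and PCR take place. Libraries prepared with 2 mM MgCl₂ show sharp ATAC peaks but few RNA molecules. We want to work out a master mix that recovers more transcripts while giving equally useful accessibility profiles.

When raising MgCl₂ to 4 mM, include 1 µM decoy DNA and 0.5 µM adapter blocker before encapsulation, all as final droplet concentrations. The reasons follow from where reads originate.

Suppose bulk tagmentation contributes S reads, of which a fraction p lie in peaks. Reactions in the droplet add B background reads, with a much smaller fraction q in peaks. The overall fraction of reads in peaks is

FRiP = (pS + qB)/(S + B).

This approaches p only when B is small relative to S. EDTA merely withholds magnesium from Tn5, and washing need not remove all enzyme or adapters. The magnesium that helps reverse transcription can therefore restart cutting just as lysis exposes the genome, while free adapters can prime additional products. Both increase B.

Lowering magnesium forfeits RNA, so we suppress B directly. The decoy occupies Tn5 and must be a duplex the primers cannot amplify. The blocker is complementary to the adapter and needs a blocked 3′ end to prevent extension.

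This mechanism is largely inferred. Test the recipe by comparing 2 mM against 4 mM with neither, either or both additives at matched depth, seeking low-magnesium FRiP with high-magnesium UMI counts.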